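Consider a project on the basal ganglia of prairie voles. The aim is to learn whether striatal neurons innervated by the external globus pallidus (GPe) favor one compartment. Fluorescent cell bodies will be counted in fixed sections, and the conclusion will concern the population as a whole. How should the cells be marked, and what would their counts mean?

Begin with how a striatal cell could acquire AAV1 placed in GPe. It could receive virus from a pallidal bouton, or take it up through its own axon. A simple model for each compartment is

N = A × e × (fB + rP).

Here N is the count, A the area, e the reporter's efficiency, B the bouton density and P the density of neurons projecting to GPe. The factors f and r describe forward and backward transfer.

The obvious argument says that P is huge, so N must follow P and the virus is useless. In male rats, that prediction fails. P is equal across compartments, B is about fivefold higher in matrix, and viral labeling is almost wholly in matrix. This has not been established for voles, and it varies from one laboratory to another, so measure the terms yourself. The following scheme has had no comparison with rival ones.

1. Obtain B by labeling GPe boutons anterogradely. Obtain P in separate voles with 5% FluoroGold at the planned viral coordinates, at least four days before perfusion. If B and P share a distribution, counts cannot separate them, so do not use AAV1.
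2. Check e by omitting Flpo and adding a differently colored constitutive reporter with the dependent reporter's capsid. Require even constitutive expression and no dependent signal.
3. Generate N with AAV1-Flpo in GPe at 7 × 10^12 vg/mL. Inject the Flp-dependent reporter into striatum a week on, and wait beyond two further weeks.
4. Cancel A by counting equal areas of mu-opioid receptor-positive striosome and bordering matrix.
5. Establish key connections by optogenetic recording, which tests input rather than viral route.

If N follows B, forward transfer plausibly dominates, but a larger r in matrix fits the equation too. Accordingly, use another method when N follows P or controls fail, and otherwise proceed with the bouton-matching cells as putative recipients.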